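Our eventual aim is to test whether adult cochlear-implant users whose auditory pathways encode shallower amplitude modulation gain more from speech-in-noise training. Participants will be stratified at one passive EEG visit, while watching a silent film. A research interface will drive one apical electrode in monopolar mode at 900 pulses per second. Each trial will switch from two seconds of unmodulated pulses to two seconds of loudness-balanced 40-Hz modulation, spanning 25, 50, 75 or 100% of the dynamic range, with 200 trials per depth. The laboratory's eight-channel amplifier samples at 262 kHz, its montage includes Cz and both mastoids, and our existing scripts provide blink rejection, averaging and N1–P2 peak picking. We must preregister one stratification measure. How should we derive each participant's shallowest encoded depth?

Your trials contain two candidate signals, an N1–P2 response to the switch and a steady 40-Hz response during modulation. The scripts favor the first, but it reflects cortical detection of any change, including a residual loudness mismatch. With loudness well balanced, it may be small at shallow depths and adapt over repeated trials, while a peak picker will return a value even from noise.

The steady response is closer to what you mean by encoding, and you have 400 seconds of it per depth. Much shorter segments would be dominated by its buildup, but two seconds leaves plenty of settled signal. Sleep would weaken it, although the film should help, and blinks contribute little at that frequency.

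Its serious rival is stimulation artifact, which also carries 40 Hz. At 900 pulses per second, pulses arrive every 1.1 milliseconds. An ordinary amplifier would smear them together, but yours takes about 290 samples per interval, making it plausible to cut out each pulse and interpolate. At much faster pulse rates no clean interval would remain. Yours is near enough to that limit that monopolar artifact tails remain a risk, favoring the mastoid opposite the implant.

Response growth may flatten at large depths and disappear into noise at small ones, so extrapolating four points to zero would be fragile. Also, 25% may already be easy for good listeners, whom this design cannot separate.

I would preregister the lowest depth giving a significant 40-Hz steady-state response, with all greater depths also significant. Use Cz against the contralateral mastoid, interpolate across pulses before filtering, discard the first 300 milliseconds of modulation, and apply Hotelling's T-squared test at 0.05 to the Fourier coefficients from a fixed number of trials. Treat the result as ordinal, running from 25% or shallower to no response. Before registering, run a small pilot with two checks: that phase across nearby modulation rates implies a neural delay of tens of milliseconds, and that participants do not all pass at 25%. I am fairly confident this is the right measure, but less sure that your depths will spread people adequately.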